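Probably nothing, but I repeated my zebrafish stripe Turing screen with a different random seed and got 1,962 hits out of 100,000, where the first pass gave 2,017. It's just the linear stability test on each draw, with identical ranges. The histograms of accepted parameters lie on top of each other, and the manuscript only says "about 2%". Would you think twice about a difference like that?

No, that is ordinary sampling noise. With 100,000 draws and a 2% hit rate, each count has a standard deviation of about 44, and the difference between two independent runs has one of about 63. Yours differ by 55, and you would see a gap at least that large nearly four times in ten.

"About 2%" stands as written, and there is no need for another run. If you want a more precise figure for the methods, pool the two to get 3,979 hits in 200,000 draws, or 1.99% (95% confidence interval 1.93 to 2.05%), and record both seeds with the code.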